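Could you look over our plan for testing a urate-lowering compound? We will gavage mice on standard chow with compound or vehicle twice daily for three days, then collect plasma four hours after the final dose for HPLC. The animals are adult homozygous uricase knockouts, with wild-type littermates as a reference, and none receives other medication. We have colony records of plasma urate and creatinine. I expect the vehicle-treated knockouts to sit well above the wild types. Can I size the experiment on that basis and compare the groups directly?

Yes, you can. The time to doubt a high starting level is when it depends on a few days of oral oxonic acid. In ICR mice on standard chow, 1.5 g/kg twice daily for one to three days can leave urate near saline values at four hours, apparently through incomplete uricase inhibition. Adding inosine brings it to only about 120 µM. Yet potassium oxonate alone, at 250 mg/kg orally each day for a week, can raise urate and injure the kidneys in Kunming mice. Laboratories get mixed results, so anyone using that drug should pilot the regimen and timing instead of scaling from injections.

Your knockouts have no functional uricase, so there is no enzyme left to escape inhibition. You need neither inosine nor an induction pilot. Proceed in the usual way.

1. Take the mean and standard deviation from colony records for the same age, sex and diet. For 80% power at a two-sided 5% level, allow roughly 16 × (SD/difference)² mice per group, using the smallest reduction that matters. Add a few for small samples and losses.
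2. Collect baseline plasma and randomize the knockouts, balancing sex, urate and creatinine. Monitor their health, since these animals are prone to kidney disease.
3. Dose and bleed all groups on the same schedule, and code the tubes.
4. Put plasma straight into ice-cold 5% perchloric acid and assay it within a day.
5. Prepare standards from fresh urate stock at about 0.5 mg/mL. Cover the range in your records, and dilute any sample that exceeds the curve.
6. Compare final urate between compound and vehicle, adjusting for baseline, and report the difference with its confidence interval.

A lower concentration in the treated knockouts can then be read as urate lowering at that time point, with the littermates showing how close to normal it comes.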